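If you tested plumbing for a living, you would assume that a positive well in a *Legionella* test contained *Legionella*. But other bacteria can cloud a Legiolert well, and an outlet colonised by one gives inflated counts again and again. You find out by testing the wells for the species' DNA. Any signal we call specific may have other makers in a new environment, and repeating the measurement won't distinguish them.

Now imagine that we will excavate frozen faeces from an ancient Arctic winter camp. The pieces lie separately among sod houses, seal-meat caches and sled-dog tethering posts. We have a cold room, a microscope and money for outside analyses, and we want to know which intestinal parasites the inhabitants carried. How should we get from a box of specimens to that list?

Something has to decide which pieces are human, and you may be tempted to leave it to sterols and bile acids. Those would be our cloudy well, with dogs as the other possible makers. Among conventional coprolites, a human lipid profile can accompany abundant dog DNA, perhaps because dogs consume our food or our faeces. In frozen material we can only suspect the same, but it would give the inhabitants their dogs' parasites.

The water tester can begin with a random selection of wells. We need an owner for each specimen, and human lipids alone won't supply one. So pair them with host DNA throughout, whatever a piece looks like. Take a quarter of a gram from inside, shotgun sequence two to four million reads, and compare authenticated dog and human counts against blanks and sediment. That should reveal any conflict. Keep the microscope for finding eggs, since shallow sequencing can miss them, and leave dog-dominated pieces off the human list as possibly canine.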